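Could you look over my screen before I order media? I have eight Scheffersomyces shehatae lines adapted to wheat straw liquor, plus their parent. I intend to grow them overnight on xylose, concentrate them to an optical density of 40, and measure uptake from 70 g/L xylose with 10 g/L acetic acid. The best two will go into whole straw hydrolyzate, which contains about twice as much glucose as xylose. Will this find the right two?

Grow every strain, parent included, on glucose as well as separately on xylose. Your process requires switching sugars under acid stress, and xylose preculture bypasses that possibly improved step. Harvest at matched stages while sugar remains, wash without sugar, and assay both inocula with and without acid. Divide the xylose concentration drop by time and mean biomass concentration, using one window from pitching to before any flask runs out, so lag counts. Rank the sets separately. Reversal is only a possibility in your species, but if they disagree, take the glucose-grown leaders into hydrolyzate for confirmation.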